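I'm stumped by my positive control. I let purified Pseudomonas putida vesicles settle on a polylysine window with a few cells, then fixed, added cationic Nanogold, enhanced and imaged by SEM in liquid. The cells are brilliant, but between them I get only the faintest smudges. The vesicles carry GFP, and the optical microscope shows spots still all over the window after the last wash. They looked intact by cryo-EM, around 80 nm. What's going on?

Your vesicles are most likely there but carrying too little metal to see. GFP shows that material stayed on the window, and an 80 nm vesicle has almost no contrast against water. Enhanced Nanogold can make cells brilliant while leaving vesicles faint, so the membrane itself needs a counterstain.

I'd work through these in order:

1. The vesicles need more stain. After recording GFP, which osmium destroys, give the same dish a modified NCMIR stain in the hood. Rinse in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4, then apply 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer for 20 minutes. Follow with filtered 1% thiocarbohydrazide for 20 minutes, 2% aqueous osmium for 30 minutes, 2% uranyl acetate overnight at 4 °C and 0.4% lead citrate for 2 minutes, washing thoroughly with water after each. Osmium binds lipid, thiocarbohydrazide anchors more osmium, and uranium and lead add contrast. Include a vesicle-free control for background.
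2. The imaging is set for the cells. This is quickest to test, so try it before restaining. Find a GFP spot away from cells, raise the gain, and scan slowly with pixels of 10 nm or less.
3. The gold isn't binding well. Loose polylysine can mask the vesicles' negative charge, so rinse the coating thoroughly or try a glow-discharged, uncoated window.

Staining may vary between species, so overlay the fluorescence and SEM images, using the cells as landmarks. If the smudges match the GFP spots, they're your vesicles. If they stay faint, check gold-labeled vesicles by TEM to see whether the label binds, and rely on cryo-EM for sizes.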